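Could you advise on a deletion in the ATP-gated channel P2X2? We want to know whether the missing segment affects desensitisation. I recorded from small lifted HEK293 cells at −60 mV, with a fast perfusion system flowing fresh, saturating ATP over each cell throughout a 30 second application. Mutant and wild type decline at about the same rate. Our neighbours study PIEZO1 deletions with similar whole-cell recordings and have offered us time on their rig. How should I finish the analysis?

Most people would start by fitting the decline and comparing constructs, and that is what I recommend.

That reading fails when the stimulus weakens during the recording. If your neighbours poke PIEZO1 cells, for instance, the cell relaxes beneath the probe, and deactivation probably contributes to the decay. An inactivation defect can then go unseen, which is why their negatives need pressure clamp. Experience differs among laboratories, so they should check by running the same constructs both ways.

Your cells receive fresh, saturating ATP for the whole application. The stimulus stays constant, so the decline can be read as desensitisation, and you do not need another rig.

Subtract the baseline and fit each trace from just after the peak to the end of the application, using the same exponential model for both constructs. Also divide the current at 30 seconds by the peak. Compare both measures across cells, with confidence intervals. If those exclude a meaningful difference, conclude that the segment is not required for normal desensitisation under these conditions.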